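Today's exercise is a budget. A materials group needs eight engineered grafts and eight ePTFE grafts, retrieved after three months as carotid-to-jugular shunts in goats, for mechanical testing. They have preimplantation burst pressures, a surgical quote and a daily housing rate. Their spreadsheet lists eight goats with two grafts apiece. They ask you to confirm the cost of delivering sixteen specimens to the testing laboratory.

Before you multiply anything, ask how blood will leave those animals' heads. Both materials can provoke jugular stenosis. With both veins affected, the brain can swell by about week four, and you lose the goat and both three-month specimens.

So budget for one graft each, with material and side randomized and the other jugular preserved. That means sixteen goats before allowing for ordinary failures, since the grafted vein can still narrow.

If they cannot avoid pairing, divide the required animals by one minus the expected loss. A provisional loss of one third turns eight into twelve. That allowance rests on little evidence, and results differ between groups, so check it in a small initial cohort kept beyond four weeks with neurological humane endpoints.

Next, pay for weekly imaging of both veins. Bilateral narrowing needs prompt veterinary attention however good the flow, and neurological signs or head swelling cannot wait. Include outflow histology and brain examination after early deaths. Finally, report every implant, because the specimens reaching the testing machine are the favorable ones.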